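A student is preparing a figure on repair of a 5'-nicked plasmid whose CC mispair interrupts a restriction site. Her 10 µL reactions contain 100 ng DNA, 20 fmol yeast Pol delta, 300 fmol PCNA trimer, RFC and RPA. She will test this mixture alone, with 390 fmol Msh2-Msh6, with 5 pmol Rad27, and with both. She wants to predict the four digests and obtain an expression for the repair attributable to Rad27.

Start from the two ways a plasmid can become cuttable. Pol delta can extend the nick past the mispair while peeling away the old strand. This restores the site but leaves a flap, so one restriction fragment runs slowly and the other normally. Alternatively, the old strand can be removed and replaced, giving two fragments of the expected sizes. Call these fractions of the DNA F and M. Total cut DNA is T = F + M.

With the core mixture alone, there is no nuclease, so T(core) is approximately F(core).

Now add Msh2-Msh6. It suppresses displacement through its PCNA interaction, with no requirement for mispair binding. Competition for PCNA is a plausible explanation but is unproven. Write the surviving fraction as s, so that T(Msh) = s × T(core). The value of s depends on R, the moles of Msh2-Msh6 per mole of PCNA trimer. Here R = 390/300 = 1.3, where s should be close to zero. At lower ratios, expect only partial inhibition.

Adding Rad27 as well permits repair, and mature product appears. Yield thus starts appreciable, collapses and recovers. Since the nuclease was added to the suppressed reaction, its contribution is:

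Gain = T(both) − T(Msh).

Using T(both) − T(core) instead understates this gain by (1 − s) × T(core), which here is nearly the whole core signal. That calculation could even turn real repair negative. She should measure every lane and report M separately from T.

The remaining lane, with Rad27 alone, may contain mixed or mature products because Rad27 can trim flaps. Normal mobility therefore does not prove mismatch direction. That requires a complete reaction with a mispair-binding mutant, which should fail to support repair.

Finally, she should raise PCNA above Msh2-Msh6 in the nuclease-free reaction and check that product returns. These ratios apply to purified yeast proteins on a CC mispair and need titrating in her own conditions.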